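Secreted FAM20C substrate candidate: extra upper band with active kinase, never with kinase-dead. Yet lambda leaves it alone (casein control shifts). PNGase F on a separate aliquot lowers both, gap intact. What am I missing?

You're missing both enzymes on the same aliquot. My best bet is that it is phosphorylated, since a doublet can survive each digest separately yet collapse with both. Casein is largely unfolded, so it only proves the enzyme works. Your PNGase result argues against N-glycans causing the gap. I'd consider these in order:

- Glycans or folding shield the phosphates, or glycans mask the shift. The mechanism is uncertain, but the test is the same. Heat the sample in 0.5% SDS with DTT, dilute to 0.1% SDS or less with excess Triton, and treat with PNGase F and then lambda plus manganese. Try CIP in parallel.
- The sample inhibits lambda. Phosphate from the medium, EDTA or phosphatase inhibitors would do it, so buffer exchange first and spike casein into the actual sample.
- Phosphorylation changes another modification. FAM20C can influence O-glycosylation and convertase cleavage, as it does for FGF23, and removing phosphate afterwards would not reverse either. Test sialidase plus O-glycosidase, which only removes simple cores, or treat the cells with a furin inhibitor.

I'd cover the first two in one experiment, splitting buffer-exchanged, denatured sample with EDTA-free protease inhibitors four ways: mock, lambda, PNGase F and both. The decisive comparison is PNGase F alone against both. Collapse with lambda alone suggests folding or inhibition was the obstacle. To exclude degradation, check that the merged band keeps roughly the combined signal and that phosphatase inhibitors prevent merging.

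If the band survives the double digest, cut out both bands for mass spectrometry, looking for phosphopeptides, O-glycopeptides and differing termini. Then mutate the candidate serines to alanine and check that the upper band disappears with active kinase.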